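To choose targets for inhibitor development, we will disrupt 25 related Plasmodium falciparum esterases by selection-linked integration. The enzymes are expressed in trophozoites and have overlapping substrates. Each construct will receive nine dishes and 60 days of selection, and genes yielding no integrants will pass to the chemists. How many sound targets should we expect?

Your shortlist is defined by attempts that come up empty. Where true exceptions are scarce, a modest error rate among everything else can supply most of such a list. Single-nucleus genotyping can likewise report mutants in lineages that should have none, possibly through amplification and barcode errors.

Overlapping substrates suggest that most of these esterases are dispensable. On limited evidence, about one dispensable gene in six resists even this much selection. If one of your 25 is essential, expect about five candidates, four of which would waste the chemists' effort.

Failed disruption does not establish essentiality. Please label those genes "undetermined" and budget for conditional DiCre excision, confirmed by PCR, with about four growth cycles against mock-treated controls. Hand over only those whose verified loss stops proliferation.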